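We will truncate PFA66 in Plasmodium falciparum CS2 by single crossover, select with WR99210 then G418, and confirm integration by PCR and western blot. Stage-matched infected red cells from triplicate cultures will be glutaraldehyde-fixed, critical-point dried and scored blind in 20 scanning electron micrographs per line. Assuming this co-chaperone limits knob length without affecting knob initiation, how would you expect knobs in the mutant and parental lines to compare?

If PFA66 restrains knob length but plays no part in initiation, losing its function should leave knobs forming at the usual number of sites while letting them grow too far. Scanning electron microscopy can readily distinguish such projections from normal low bumps, and any drying shrinkage should affect both lines similarly.

One concern is that transfection and prolonged selection could enrich an unrelated change, which integration PCR and a PFA66 blot would miss. The familiar example is a subtelomeric chromosome 2 deletion that removes KAHRP. However, that abolishes knobs, so it would be obvious and would not mimic elongation. A chance mutation that specifically lengthens knobs would have to dominate the selected population, and neither drug gives it an evident advantage. That is unlikely enough to leave the prediction intact, although complementation would strengthen the eventual causal claim.

I would expect parental CS2 cells to carry small, fairly uniform knobs, and the mutant to carry a similar density of knobs with a greater mean length and a broader length distribution. Some should appear as conspicuously elongated, possibly bent protrusions among more ordinary ones. Score length and the fraction of abnormal knobs separately from total density, counting each protrusion once at its base.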